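Whatever is removed as fast as it appears will seem never to have appeared. In yeast, new DNA-packaging proteins carry an acetyl mark, yet that mark may show no increase where they are being laid down at a repaired break. Enzymes probably strip it too quickly. Suspending their activity and sampling closely makes a transient rise visible.

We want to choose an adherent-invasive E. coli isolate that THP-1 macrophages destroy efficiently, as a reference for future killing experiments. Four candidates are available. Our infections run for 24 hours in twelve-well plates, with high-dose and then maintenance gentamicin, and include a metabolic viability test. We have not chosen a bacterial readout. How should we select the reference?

These cultures have an eraser too: gentamicin eliminates bacteria that come out alive. Judged by lysates alone, a candidate that readily escapes could become our standard for efficient killing, even with normal host viability. As in yeast, removal must be suspended. Unlike a chemical mark, however, spared bacteria can multiply, so the pause must be brief.

1. Plate baseline lysates after high-dose gentamicin.
2. Test each candidate's growth in macrophage-free supernatant by timed plating, as optical density can miss the first divisions. Use a two-hour window, or a shorter one if counts rise within it.
3. Before each of several harvests, wash twice, plate the last wash, and omit antibiotic for that window.
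4. Plate each well's whole supernatant and its lysate.
5. Choose a candidate whose intracellular count falls substantially while release stays low throughout.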